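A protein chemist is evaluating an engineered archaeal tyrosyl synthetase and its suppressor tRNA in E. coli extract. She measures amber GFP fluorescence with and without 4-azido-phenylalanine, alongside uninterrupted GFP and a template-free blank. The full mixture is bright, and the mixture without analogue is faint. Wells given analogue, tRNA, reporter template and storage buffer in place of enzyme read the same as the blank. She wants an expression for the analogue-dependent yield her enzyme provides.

Start from how the light arises. Full-length GFP appears when a charged tRNA reads the amber codon, and the ribosome keeps no record of which enzyme charged it.

Define four blank-corrected signals: C for the full mixture, N without analogue, H without added synthetase and R for uninterrupted GFP. The identity C = H + (C − H) splits the yield into what the extract achieves alone and the increase on adding enzyme. The normalized gain is therefore (C − H)/R.

The H term matters when an extract can load the analogue onto the suppressor, as tobacco BY-2 lysate apparently does with this azide and the E. coli tyrosine suppressor tRNA. In that case, C can far exceed N even with inactive enzyme.

Here, the storage-buffer wells measure H, and they equal the blank. Setting H = 0 reduces the gain to C/R, so all detectable suppression requires her enzyme. What remains is the customary check for readthrough with natural amino acids, which N supplies.

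She can use the standard comparison, reporting C/R and N/R, with (C − N)/R as the analogue-dependent increase in yield.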